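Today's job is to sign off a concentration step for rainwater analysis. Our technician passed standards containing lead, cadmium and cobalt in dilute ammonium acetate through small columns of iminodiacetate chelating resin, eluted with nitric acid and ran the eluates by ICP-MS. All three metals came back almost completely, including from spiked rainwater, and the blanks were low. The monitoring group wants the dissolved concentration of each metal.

Seeing cadmium and cobalt retained with lead would worry me on an aptamer cartridge. There, dilute buffer lets DNA hold divalent metals regardless of sequence, and I would need a magnesium chloride medium and control DNA to demonstrate recognition. But these columns contain iminodiacetate, which is meant to collect all three, and the spectrometer tells them apart. Broad retention is the correct result. I will keep the acetate buffer, approve the step and report each concentration as the blank-corrected eluate concentration multiplied by eluate volume and divided by sample volume.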